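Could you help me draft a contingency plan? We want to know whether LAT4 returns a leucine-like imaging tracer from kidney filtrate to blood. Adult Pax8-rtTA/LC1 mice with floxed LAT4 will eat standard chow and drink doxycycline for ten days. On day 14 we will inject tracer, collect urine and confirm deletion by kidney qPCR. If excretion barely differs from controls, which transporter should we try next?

Your fallback assumes that something you have switched off contributes nothing, although you won't measure what remains. Shutdowns are often partial, and an abundant component can leave enough activity to make the outcome seem independent of it. Yeast that secrete a protein copiously can stain just as darkly without their inducer, probably because a trickle of production accumulates and saturates the stain.

In your mice, the remainder is protein made before deletion. Tubule cells are long-lived and keep it, so it could go on recovering tracer while qPCR reports success. You might abandon the right transporter.

LAT4 outlasts its mRNA by weeks, especially in cortex, where most amino acids are reabsorbed. Expect only about a third to be gone there at two weeks, against about 90% at five weeks with a booster. So stay with LAT4. Give both genotypes 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30, and test on days 35–36. Start isocaloric 18% and 40% casein groups by day 28, since spare capacity can hide the defect on chow. Then immunoblot cortical membranes separately from medulla, and interpret tracer excretion once cortical loss is near 90%.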